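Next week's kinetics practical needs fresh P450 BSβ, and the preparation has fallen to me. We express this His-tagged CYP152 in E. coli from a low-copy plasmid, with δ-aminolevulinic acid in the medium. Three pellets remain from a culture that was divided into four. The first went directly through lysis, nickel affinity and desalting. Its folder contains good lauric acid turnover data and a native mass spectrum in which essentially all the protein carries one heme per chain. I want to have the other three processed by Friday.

Is there any reason to change the routine? With this family, I would consider doing so when strong expression produces more protein than the cells can load with heme. Supplementing the medium does not guarantee against that, and the remedy is to incubate cleared lysate for 16 hours with 0.02 mg hemin per mg of total protein.

The native spectrum answers the question. A substantial apoprotein population would appear as a species lighter by one heme, yet virtually every chain has its cofactor. The turnover data show that the material works, and my pellets are from the very same culture. Extra hemin would have nothing useful to do, so the ordinary preparation stands.

First, I will pool the three pellets in cold lysis buffer, made of 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0. I will sonicate on ice and centrifuge. Next comes polyethylenimine at a final 0.1% (v/v), followed by another spin to take out the nucleic acids.

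As soon as that spin finishes, I will apply the supernatant to Ni-NTA. A 50 mM imidazole wash will remove weakly bound host proteins, and 250 mM will release the P450. I will exchange it on a desalting column into 50 mM sodium phosphate and 300 mM NaCl at pH 7.5 that afternoon.

Finally, I will do the normal quality checks. These are a gel for purity, Bradford for protein, and pyridine hemochromagen for the heme concentration that the students will use in their rate calculations. I will record a spectrum and run the class's lauric acid assay once myself. Then I can freeze one labeled aliquot per bench, with a few spares, comfortably before Friday.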